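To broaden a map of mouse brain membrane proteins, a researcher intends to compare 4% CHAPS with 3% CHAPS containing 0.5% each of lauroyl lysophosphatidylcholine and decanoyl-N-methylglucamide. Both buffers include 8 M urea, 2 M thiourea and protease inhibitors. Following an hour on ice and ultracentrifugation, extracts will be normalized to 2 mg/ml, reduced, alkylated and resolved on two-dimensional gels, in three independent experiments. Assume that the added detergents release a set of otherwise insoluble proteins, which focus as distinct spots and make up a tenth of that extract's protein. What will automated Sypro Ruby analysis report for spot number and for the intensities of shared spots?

Your comparison changes two things, since CHAPS falls from 4% to 3% as the other detergents go in. Could that reduction create or remove spots by itself? It would have to leave too little detergent to keep some proteins dissolved. However, 3% CHAPS is about 49 mM, several times its critical micelle concentration in water, and although urea raises that threshold, 3% is well within the usual working range for these buffers. Total detergent also remains at 4%. A few marginal proteins might respond, but lowering CHAPS is unlikely to cause broad losses, and still less likely to release a new set. You would need a 3% CHAPS control only to assign individual changes strictly to the additives.

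The other consideration is normalization. At a fixed protein load, the newly released proteins take up a tenth of the sample, leaving nine tenths for everything else. Shared spots should therefore have about 90% of their intensity in the CHAPS control, even if they were extracted equally well. Normalizing to total spot volume will not remove this shift, because the new spots contribute to that total. Still, it is small beside typical variation between gels, roughly 15 to 25% per spot, and far below the usual 1.5-fold or twofold cutoffs. Only spots already at the detection limit might disappear, whereas a tenth of the load, focused into distinct spots, should be readily visible.

You should therefore see a higher spot count with the detergent mixture, with the shared pattern largely preserved. Shared spots will average about 10% weaker, and the software will probably report most as unchanged. Any slight, uniform decline reflects their smaller share of the load and does not indicate poorer extraction. The number of extra spots depends on how many species share that tenth, but the mixture should broaden your map as intended.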